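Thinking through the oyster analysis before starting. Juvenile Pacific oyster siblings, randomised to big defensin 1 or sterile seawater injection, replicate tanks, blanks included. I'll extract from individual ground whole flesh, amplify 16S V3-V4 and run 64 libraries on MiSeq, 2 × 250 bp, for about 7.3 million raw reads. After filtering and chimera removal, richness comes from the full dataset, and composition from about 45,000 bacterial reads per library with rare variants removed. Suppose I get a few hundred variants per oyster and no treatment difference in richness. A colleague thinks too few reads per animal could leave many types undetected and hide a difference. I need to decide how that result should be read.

Your colleague's concern can be sized from the numbers. You have about 114,000 raw reads per library and about 45,000 bacterial reads for composition. At that lower depth, a variant making up 0.01% of the amplicons gives four or five reads on average and is sampled about 99% of the time, although denoising will discard some such variants. With only a few hundred variants per oyster, the accumulation curves should be close to flat. To hide a substantial difference, the peptide would have to act almost entirely on types rarer than that, which is possible but gives you little reason to doubt the result.

The other question is whether the missed fraction is similar in both groups. Richness from the full dataset uses unequal depths, and whole flesh can yield variable amounts of host sequence. For this to cancel a real effect, usable depth would have to differ systematically by treatment while the curves were still rising. That is unlikely with randomised siblings processed together and sequenced this deeply. You can confirm it from the same data by plotting rarefaction curves and repeating the comparison at a common bacterial depth before removing rare variants.

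I would read the result as no detectable effect of big defensin 1 on bacterial richness under these conditions, and report the confidence interval to show how large a change you can exclude. Deeper sequencing is unlikely to alter it. Interpret composition separately, since abundances can shift considerably while the number of types stays the same.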